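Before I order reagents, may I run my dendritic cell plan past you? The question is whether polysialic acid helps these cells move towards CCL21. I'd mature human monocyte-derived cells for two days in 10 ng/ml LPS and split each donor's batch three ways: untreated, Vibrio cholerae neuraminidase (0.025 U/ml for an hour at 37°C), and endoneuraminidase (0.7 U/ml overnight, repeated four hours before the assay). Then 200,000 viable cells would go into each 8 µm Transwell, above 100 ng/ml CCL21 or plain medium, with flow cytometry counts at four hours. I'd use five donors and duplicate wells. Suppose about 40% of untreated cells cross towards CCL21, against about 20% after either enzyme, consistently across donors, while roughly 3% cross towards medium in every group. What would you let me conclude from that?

After two days in LPS, a dendritic cell carries CCR7 and surface polysialic acid, which can engage the basic tail of CCL21. Neuraminidase strips sialic acids broadly, altering charge and adhesion as well. Endoneuraminidase selectively cuts the long α2,8-linked chains, so that arm supplies the specificity.

Once the enzyme is washed away, the cell continues delivering new glycoproteins to its surface, including during counting and the four hours in the Transwell. Could it be recoated by the time it migrates? Partial recovery is plausible, but the repeat endoneuraminidase dose limits the time available, and recovery would shrink the difference. It could not create a fall from 40% to 20%.

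The cell also experiences different waits, with an hour in one enzyme or a night in the other. Extra ageing or handling could reduce its motility, so all arms should be harvested together after matching incubations and washes. To explain the result, however, two quite different treatments would each have to halve migration through incidental stress in every donor. These are mild conditions, equal numbers of viable cells are loaded, and trace endotoxin would add little to two days of LPS. The unchanged 3% background is consistent with healthy cells, although it is too low to be a sensitive test of motility.

The result would support the conclusion that surface polysialic acid helps mature human monocyte-derived dendritic cells migrate towards CCL21 in this assay. Removing it lowers migration above background from about 37 to 17 percentage points, a little over half. The remainder could reflect either independent migration or residual polymer, which polysialic acid staining would help distinguish. Claiming that the effect is specific to CCL21 would need a CCL19 comparison, but the plan answers the question as posed.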